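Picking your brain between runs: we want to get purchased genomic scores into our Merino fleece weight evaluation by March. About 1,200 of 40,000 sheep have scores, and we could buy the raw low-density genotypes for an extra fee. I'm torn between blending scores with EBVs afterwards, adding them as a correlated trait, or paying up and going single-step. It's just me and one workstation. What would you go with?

I'd add the scores as a correlated trait for March. It uses your existing software, passes information to unscored relatives, and lets your own data decide how much weight the scores deserve. Forty thousand sheep is easy on one workstation.

Estimate the parameters with bivariate REML, keeping your current fleece weight model and fitting a mean and animal effect for the score. Estimate its residual variance too, plus the residual covariance if scored sheep have fleece weights, because imputation and pedigree errors can pull its heritability well below one. If that variance converges to zero, fix it at about 1% of the total, with zero residual covariance. Then mask the latest drop's fleece weights and check that the new EBVs predict them better than the old ones.

Ask the vendor first whether your records went into their training, as that would double count them, and whether all scores come from the same equation version.

Single-step would run happily too, but with only 1,200 genotypes you would be swapping the vendor's presumably larger reference population for your own small one, and could lose accuracy. It becomes attractive once you have several thousand genotyped and recorded sheep, or access to a shared reference. If the fee is modest, buy the genotypes anyway for parentage checks and that future move.

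Keep blending as your fallback if the bivariate model isn't behaving by late January. It is quick, but only helps the scored animals.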